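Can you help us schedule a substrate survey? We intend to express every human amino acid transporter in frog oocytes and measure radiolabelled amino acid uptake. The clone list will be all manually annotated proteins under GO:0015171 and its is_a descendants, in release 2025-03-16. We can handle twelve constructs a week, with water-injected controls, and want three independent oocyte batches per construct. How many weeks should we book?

Your calendar depends on a head count taken from a classification tree. Such a count includes whatever hangs below the chosen heading, rightly or wrongly, and checking individual records can't reveal that a whole branch hangs in the wrong place.

In your release, a faulty is_a link attaches glutamate-gated ion channels (GO:0004970) to the amino acid transporters. Their annotations are sound, but they bind glutamate and conduct inorganic ions. With 18 human receptor genes, you could lose four or five weeks to them, then misread their lack of uptake as failed expression or an undiscovered substrate.

Settle the list before booking. Read the definition of each descendant that supplies proteins, asking whether it requires an amino acid to cross the membrane. Subtract the GO:0004970 branch and any other that fails, then collect direct annotations to the remaining terms. Keep proteins that have separate, valid transport support, and confirm by family that the receptors have dropped out. Divide the corrected count by twelve, round up, and multiply by three to get your weeks.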